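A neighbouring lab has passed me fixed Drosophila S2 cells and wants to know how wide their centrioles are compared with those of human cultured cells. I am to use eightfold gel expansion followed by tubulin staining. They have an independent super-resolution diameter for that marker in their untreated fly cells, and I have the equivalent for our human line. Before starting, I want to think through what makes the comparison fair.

Equal gel swelling will not guarantee equal centriole swelling. Methacrolein left on too long restrains dense assemblies, and I could mistake that for a species difference. I should expect a loss of around 15% in diameter at 20 minutes, and only about fivefold enlargement after hours, despite an eightfold gel.

My starting condition for both lines is thus 7–10 minutes of 0.1% methacrolein at 37 °C, washed out promptly with PBS before any gel solution goes on. That optimum has a narrow evidence base, and I cannot assume it transfers to fly centrioles.

To find out, I will anchor spare coverslips for 3, 7, 10 and 20 minutes, bracketing the window because insufficient anchoring reduces diameter too. For each, I will measure about 20 end-on rings at a matched level and calculate local expansion as mean expanded diameter over that species' reference diameter. I will keep the time at which this equals the measured gel factor, tuning denaturation afterwards if necessary. Only then will I compare the species.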